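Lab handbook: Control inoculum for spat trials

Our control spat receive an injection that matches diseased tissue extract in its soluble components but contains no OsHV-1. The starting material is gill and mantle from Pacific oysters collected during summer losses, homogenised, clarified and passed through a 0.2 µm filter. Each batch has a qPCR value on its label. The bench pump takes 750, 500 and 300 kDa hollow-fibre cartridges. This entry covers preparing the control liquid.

A 750 kDa membrane can pass roughly a twentieth of OsHV-1, including infectious particles, although virion size predicts complete retention.

1. Start with 500 kDa, because a twentyfold lower dose can still kill injected spat about as effectively as untreated extract.
2. Multiply permeate genome concentration by injection volume, because percentage removal hides the remaining dose.
3. Compare survival of susceptible spat given permeate, feed or seawater, because evidence for 500 kDa is thin and cartridges differ.
4. Refilter or lower the cutoff if infectivity persists, then retest, because infected controls invalidate the trial.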